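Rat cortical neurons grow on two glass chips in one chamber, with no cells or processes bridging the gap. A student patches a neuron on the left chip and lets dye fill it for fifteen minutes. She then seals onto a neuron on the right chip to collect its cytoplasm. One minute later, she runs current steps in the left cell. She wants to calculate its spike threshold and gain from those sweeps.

The analysis follows from what could have acted on the cell before the sweeps. Pipette outflow and membrane indentation open mechanosensitive channels, producing a calcium plateau. This travels through connected cells, apparently by gap junctions, at roughly 50 µm/s. A responding neighbor at distance d therefore depolarizes after about d/(50 µm/s) and remains more excitable for minutes. We can write:

Measured gain = resting gain + effect of the cell's own seal + effect of a neighbor's seal.

In a continuous culture, the last term could add about a quarter at one minute. Removing it would require waiting at least five minutes, and preferably ten, after the latest seal.

Here, nothing bridges the chips, so the wave has no route to the measured cell and the last term drops out. The middle term can also be neglected, because that seal is over fifteen minutes old.

She can therefore analyze the sweeps as usual. Gain is the slope of firing rate against current over the rising, linear range. Threshold is the voltage at which the first spike's upstroke crosses a fixed criterion, such as 20 mV/ms.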